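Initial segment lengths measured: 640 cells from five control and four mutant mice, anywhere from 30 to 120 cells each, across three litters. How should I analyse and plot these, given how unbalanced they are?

Calculate a mean length for each mouse and compare those, five against four. The mouse is your independent unit, so testing 640 cells as replicates would greatly overstate the evidence. The imbalance matters little, because 30 cells usually estimate an animal's mean well. Keep every cell and give each mouse equal weight.

If the litters contain both genotypes, fit a linear model to the nine means with genotype and litter as fixed effects, since three litters are too few to estimate a random effect well. If genotypes mostly came from separate litters, use Welch's t-test and say that litter could contribute to the difference. Either way, report the difference in micrometres with its 95% confidence interval.

A mixed model is better if you need cell-level covariates such as soma size. In R with lmerTest, start from length ~ genotype + litter + (1 | mouse), with Kenward-Roger degrees of freedom. It should give a very similar answer.

For the figure, make a SuperPlot, with cells as small, pale points grouped by mouse and the nine means as large symbols, shaped by litter. Calculate error bars from the mouse means, and give both mouse and cell counts in the legend. A cumulative distribution for each mouse makes a useful second panel, showing whether all the segments shift or only a subset.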